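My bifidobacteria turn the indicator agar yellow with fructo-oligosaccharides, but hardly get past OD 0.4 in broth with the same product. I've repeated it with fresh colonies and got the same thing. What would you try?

My best bet is that they're using only a small part of the product. FOS preparations often contain some glucose, fructose and sucrose, and many bifidobacteria take the short chains but leave the longer ones. That can make enough acid to turn agar yellow without supporting much growth in broth.

I'd run one comparison in your current broth, with no sugar, 1% glucose, 1% of your FOS and 1% of a short-chain FOS. Also include glucose matched to the free sugar your product contributes, using its certificate of analysis. Filter-sterilise the sugars, since heating FOS, especially at low pH, releases fructose. Inoculate washed cells at about OD 0.05, and measure OD and pH at 24 and 48 hours. Resuspend well first, because bifidobacteria settle and clump enough to give falsely low readings.

If glucose and short-chain FOS both work, chain length is the likely limit, so switch products or report partial use. If your FOS does no better than the matched glucose, free sugars could explain all the growth. Try two passages on FOS before calling it negative, in case they're slow to adapt.

If 1% glucose is poor too and the pH stays fairly high, suspect oxygen or a thin base. Add 0.05% fresh cysteine hydrochloride, reduce the broth overnight and incubate anaerobically at 37°C. Sugar-free MRS with cysteine is a good fallback, and lactose is a useful second control because some strains prefer it to glucose.

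If growth stops early with the pH already around 4.5, acid is probably the limit. Start near pH 6.8 and add 50 to 100 mM MES buffer.

Streak the indicator agar without added sugar as well. If that also turns yellow, the colour isn't evidence of FOS use. For a definite answer, TLC of fresh and spent broth will show which chain lengths have disappeared.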